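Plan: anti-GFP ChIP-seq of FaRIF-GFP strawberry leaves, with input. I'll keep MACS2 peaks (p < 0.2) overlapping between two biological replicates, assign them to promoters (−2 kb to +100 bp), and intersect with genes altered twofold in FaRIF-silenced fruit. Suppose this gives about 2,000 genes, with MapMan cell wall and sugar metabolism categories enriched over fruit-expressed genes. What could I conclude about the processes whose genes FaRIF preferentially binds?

The background for the enrichment is the detail that matters. My 2,000 genes have passed two filters, a promoter peak and altered expression in silenced fruit, but I am comparing them with fruit-expressed genes that have passed neither. Any enrichment could come entirely from the expression filter.

That is a likely explanation here. Silencing a ripening regulator will change softening and sugar accumulation, so the altered genes should already be rich in cell wall and sugar metabolism functions, whether the effects are direct or far downstream. A random subset would inherit that enrichment. If, for illustration, cell wall genes make up 3% of expressed genes and 8% of altered genes, randomly placed peaks would give about 8% in my intersection, and with 2,000 genes it would look highly significant.

The peak filter offers little protection. A threshold of p < 0.2 is very permissive, and although replicate overlap removes some noise, weak signals from open chromatin can recur in both. The binding was also measured in leaves, where the accessible promoters and partner proteins differ from those in fruit.

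So I could not conclude from this result that FaRIF preferentially binds genes of either process. I could say only that these categories are over-represented among FaRIF-responsive genes that have a candidate promoter peak in leaves.

To ask about binding, I should test the intersection against all the twofold-altered genes, which shows whether having a peak adds any enrichment. I should also test all promoter-bound genes, without the expression filter, against all assayable promoters, using stricter peaks such as q < 0.05 or an irreproducible discovery rate cutoff. If the categories remain enriched, I have a case for preferential binding, to be checked at selected promoters by ChIP-qPCR in fruit. If they don't, individual genes may still be direct targets, but the pattern by process comes from the expression response.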